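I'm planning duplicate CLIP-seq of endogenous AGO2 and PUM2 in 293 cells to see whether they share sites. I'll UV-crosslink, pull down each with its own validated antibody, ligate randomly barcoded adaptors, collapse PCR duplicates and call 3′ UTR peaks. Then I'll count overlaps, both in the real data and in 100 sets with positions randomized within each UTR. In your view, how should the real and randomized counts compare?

Your reads begin as RNA touching a protein, and only a small fraction of those contacts become crosslinked, with a preference for uridines. Could easily crosslinked positions give peaks in both libraries regardless of the protein? An RNA fragment still has to be carried through the pull-down, so reactivity alone is insufficient. With specific antibodies, stringent washes and the usual size selection of the complex, most free RNA and RNA attached to other proteins is left behind. Some background survives, especially from abundant transcripts, but to account for the overlap it would have to supply many of the reproducible peaks in both sets. That is unlikely if your PUM2 peaks are enriched for UGUANAUA and your AGO2 peaks for seed matches to abundant miRNAs, which you can check in the same data.

The surviving fragments then pass through ligation, reverse transcription, PCR and mapping. Barcodes remove amplification duplicates, but they cannot recover fragments lost along the way. Randomizing within each UTR controls for transcript abundance and UTR length, although it can place peaks in unmappable sequence or distal regions that 293 cells do not express. That would lower the randomized count and inflate the enrichment. The effect is probably modest for most UTRs, and restricting the shuffle to expressed, mappable sequence deals with it.

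There is also good biological reason for overlap. Both proteins favour accessible, AU-rich surroundings, and their sites tend to concentrate towards UTR ends.

I would expect the real count to be clearly higher than the randomized counts, probably above all 100 sets, while most peaks remain specific to one protein. That supports binding in shared neighbourhoods, especially if the excess persists among motif-bearing peaks. Because the libraries pool many molecules, it will not tell you whether the proteins occupy the same RNA simultaneously, cooperate or compete.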